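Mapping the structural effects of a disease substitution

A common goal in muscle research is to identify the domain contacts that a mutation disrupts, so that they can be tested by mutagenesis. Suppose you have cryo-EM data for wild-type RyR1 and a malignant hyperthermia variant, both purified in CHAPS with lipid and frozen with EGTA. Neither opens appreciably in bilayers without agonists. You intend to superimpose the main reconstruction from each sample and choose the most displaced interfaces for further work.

Each reconstruction comes from channels that settled into their conformations in detergent. CHAPS with lipid can favor opening, enough to leave a sensitized mutant mostly open while wild type stays closed. Your superposition could therefore pick out ordinary gating movements and attribute them to the mutation.

Before choosing interfaces, establish which states you have.

1. Assign every class from its inner helices and gate radius. An intermediate cytosolic conformation can accompany an open pore.
2. Confirm that detergent, buffer, grid support and processing match between samples.
3. Record both proteins in bilayers with 2 mM ATP at 40 nM free calcium. This exposes sensitization that resting recordings hide. Open particle fractions should follow the same ranking, although the values will differ.
4. Superimpose closed on closed and open on open, and select interfaces from those comparisons. The mutant's minority closed class may show the largest changes.

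If a state is missing, try calcium-free calmodulin in both samples. Evidence for this bias rests on one mutation, with detergent only the probable cause, so let your own pore measurements decide.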